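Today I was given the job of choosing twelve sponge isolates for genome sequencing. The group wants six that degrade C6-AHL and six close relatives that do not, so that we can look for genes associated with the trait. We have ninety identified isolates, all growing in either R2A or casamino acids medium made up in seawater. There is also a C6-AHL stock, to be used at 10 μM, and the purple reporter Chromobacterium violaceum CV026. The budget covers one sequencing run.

Most people would start by spiking the cultures with AHL and picking six that give no purple the next day. But both of our media can take away that response with nothing growing in them. All ninety could look positive, and I would be choosing genomes on labels that say nothing about the bacteria.

So I will assign the labels in phosphate-buffered saline (PBS), once I have seen that AHL incubated in it still gives a strong halo. I will grow each isolate in its current medium, pellet 0.5 mL, wash away the residue, and add 0.5 mL of PBS with 10 μM C6-AHL. The tubes will shake overnight at 30°C beside cell-free tubes with and without AHL. I will check that the pH is under 7.5, load supernatants onto CV026, and score only if the incubated AHL control comes up purple.

Before ordering sequencing, I will test boiled cells from the hits and check all twelve choices by mass spectrometry. My negatives remain provisional, since PBS may stress salt-dependent strains and washing discards secreted enzymes.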